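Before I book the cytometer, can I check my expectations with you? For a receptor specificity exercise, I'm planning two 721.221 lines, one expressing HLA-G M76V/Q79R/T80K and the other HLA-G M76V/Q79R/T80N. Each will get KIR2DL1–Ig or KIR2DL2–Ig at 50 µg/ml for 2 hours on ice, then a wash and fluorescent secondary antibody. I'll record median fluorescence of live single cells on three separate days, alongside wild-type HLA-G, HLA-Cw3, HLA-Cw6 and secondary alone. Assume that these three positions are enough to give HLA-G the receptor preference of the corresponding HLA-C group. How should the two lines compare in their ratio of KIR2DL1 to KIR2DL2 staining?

Let's start at position 80, the only difference between our lines. Lysine gives the C2 pattern of Cw6, favouring KIR2DL1, while asparagine gives the C1 pattern of Cw3, favouring KIR2DL2.

Could the mutations spoil folding or surface expression? We are putting natural HLA-C residues at exposed helix positions, so severe damage is unlikely. Lower expression would also reduce both stains together and largely cancel in our ratio, unless binding fell to background. W6/32 staining would show that.

What else do our reagents touch? These are B cells, so the Ig tails could bind Fc receptors, and an anti-human secondary could recognise surface immunoglobulin. Both lines should share that background, which would compress their difference without reversing it. Secondary alone and wild-type HLA-G let us gauge it. Ice limits internalisation, and although washing loses some weakly bound KIR, Cw3 and Cw6 will show whether enough remains.

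So we expect a clearly higher KIR2DL1 to KIR2DL2 ratio for M76V/Q79R/T80K than for M76V/Q79R/T80N, with the former resembling Cw6 and the latter Cw3. KIR2DL2 may cross-react somewhat with the lysine line, and the two fusion proteins may differ in activity, so we compare ratios between lines rather than against one. Go ahead and book.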